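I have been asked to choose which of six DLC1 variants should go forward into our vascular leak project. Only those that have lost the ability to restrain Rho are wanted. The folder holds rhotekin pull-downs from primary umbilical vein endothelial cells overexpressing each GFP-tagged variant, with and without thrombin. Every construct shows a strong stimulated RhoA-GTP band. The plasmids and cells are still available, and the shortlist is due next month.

Before sorting anything, I need to measure active Rho at the basal membrane. Even functional DLC1 can silence that pool while leaving total RhoA-GTP intact, so these blots could make me shortlist perfectly good enzymes.

I'll coexpress each variant with a little dT-2xrGBD, which moves to endogenous Rho-GTP, and watch the cells on fibronectin-coated glass by total internal reflection fluorescence (TIRF) microscopy. My references will be wild type, GFP alone and inactive R677E. The mutant cannot replace GFP, since it may be dominant negative.

I'll take frames every 10 seconds, from 3 minutes before thrombin until 12 minutes after. For each footprint, I'll divide background-subtracted mean intensity by its prestimulus average, then compare the 2-minute values across at least three independent experiments.

Provided wild type stays flat and both negative controls rise, a variant that also rises at comparable expression makes my shortlist. A flat variant still inhibits. Vehicle, an inert membrane marker and footprint tracking should expose movement artifacts. Evidence on effect size is slim, so a pilot will set my cell numbers.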